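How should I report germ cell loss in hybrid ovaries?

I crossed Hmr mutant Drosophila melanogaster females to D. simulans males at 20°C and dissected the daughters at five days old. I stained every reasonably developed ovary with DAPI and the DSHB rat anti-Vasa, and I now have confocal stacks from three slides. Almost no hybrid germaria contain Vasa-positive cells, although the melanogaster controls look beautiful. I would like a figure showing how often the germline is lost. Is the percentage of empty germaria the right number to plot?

Restain before you plot anything. That rat monoclonal recognizes melanogaster Vasa but not simulans Vasa. Your females carry both alleles, but in such hybrids only the simulans protein has been detectable from the germarium through stage 3. You could be missing nearly every occupied germarium.

Your controls cannot reveal this, because their Vasa is all melanogaster. Stained older hybrid egg chambers or a whole-ovary Western band would be no help either, since melanogaster Vasa does appear later.

1. Get an anti-Vasa that recognizes both species, and confirm that it stains germaria from each parent. For a rabbit polyclonal, a starting point is 1:500 after 30 minutes of fixation in 3.7% formaldehyde, though sera differ.
2. Set up the confocal on hybrid germaria. Simulans Vasa can be severalfold scarcer than melanogaster Vasa in hybrid ovaries, so settings chosen on bright controls may hide it.
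3. Co-stain with both antibodies. Divide the number of germaria positive only with the cross-reactive antibody by all those positive with it. That estimates the monoclonal's miss rate, which is worth knowing because the evidence for the delay is qualitative and limited to one cross.
4. Verify empty germaria without relying on Vasa. Traffic jam marks somatic cells. Alpha-spectrin shows round spectrosomes in stem cells and cystoblasts, and branched fusomes in cysts. To call a stem cell, require both a spectrosome and a position in the niche, as differentiating cells can sit at the tip.
5. Plot occupied germaria divided by all germaria scored. Name the antibody, and say that you selected developed ovaries.

You will probably still find that most germaria are empty, because these hybrids suffer heavy real depletion. Your present slides just cannot tell you which ones. Until you repeat the staining, describe their negatives as "lacking detectable melanogaster Vasa."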